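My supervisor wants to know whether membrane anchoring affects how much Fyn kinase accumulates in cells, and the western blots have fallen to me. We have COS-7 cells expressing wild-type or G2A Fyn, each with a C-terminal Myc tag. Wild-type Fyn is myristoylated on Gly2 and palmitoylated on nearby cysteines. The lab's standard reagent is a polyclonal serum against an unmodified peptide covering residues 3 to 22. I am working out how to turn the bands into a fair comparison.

Normally I would divide each serum band by a loading control, but that assumes equal recognition of both proteins. Lipidated Fyn could be nearly invisible to this serum, making G2A seem far more abundant. Unfolding does not remove myristate, and a polyclonal response may depend on one epitope right beside it, even with Gly2 omitted from the peptide.

I will therefore compare abundance using Myc. The precedent is a lone antiserum, so I will also test ours. After confirming modification by tritiated myristate labeling, I will probe serial dilutions with both antibodies and calculate serum signal over Myc signal in the linear range, setting G2A to one. A wild-type value near zero, with a strong Myc band, would mean that the serum misses protein that is present. A value near one would clear it for use.

G2A usually eliminates palmitoylation as well. Before blaming myristate, I will compare cysteine mutants with and without G2A, remembering that those cysteine changes fall within the immunogen and could alter binding themselves.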